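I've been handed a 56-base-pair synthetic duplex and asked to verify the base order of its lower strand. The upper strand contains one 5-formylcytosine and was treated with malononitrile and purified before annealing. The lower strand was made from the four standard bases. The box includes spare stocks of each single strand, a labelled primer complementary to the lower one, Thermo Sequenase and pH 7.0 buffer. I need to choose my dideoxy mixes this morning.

That enzyme, pH and adduct make me stop and think. When Thermo Sequenase copies across malononitrile-modified 5-formylcytosine at neutral pH, it inserts A or G, and A leaves it paused. For that job I would drop dATP to 37.5 µM and bring dGTP up to 150 µM.

But which strand am I copying? My primer binds the lower one, which has only standard bases. The adduct will never be a templating base. I can even use the spare lower-strand stock, which also avoids competition from reannealing. There is no reason to skew the nucleotides or order a special terminator.

I'll anneal the primer to that stock, divide it among our usual four termination mixes, and extend under our normal conditions. After denaturing the products, I'll run the gel, read from the bottom upwards and compare the reverse complement with the order sheet. Bands get their ordinary interpretation, including at the position that faces the adduct in the duplex. I'll revisit the mix if someone asks me to copy the upper strand.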